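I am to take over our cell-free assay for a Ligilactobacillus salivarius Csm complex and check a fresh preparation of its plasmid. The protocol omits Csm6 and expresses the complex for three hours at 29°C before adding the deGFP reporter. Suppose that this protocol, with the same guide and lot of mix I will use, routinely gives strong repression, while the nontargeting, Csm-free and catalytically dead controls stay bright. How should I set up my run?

The waiting step deserves a moment's thought. In cell-free reactions lacking Csm6, pre-expression can erase repression by L. salivarius Csm, for reasons nobody has established. If I were screening an untested construct or looking at a negative result, I would add all plasmids together and compare schedules before judging activity.

Here, though, the assay already gives strong repression after the wait, with this guide and this mix. The bright controls show that the extract can still make reporter and that the drop depends on a targeted, active complex. The schedule plainly isn't hiding activity, and changing it would make my run harder to compare with earlier ones.

I'll run the old and new plasmid preparations side by side at the same concentration, with the usual controls. I'll subtract the mix-only blank from every endpoint, divide by the corrected nontargeting value, and look over the raw fluorescence too. I'm keeping the three-hour pre-expression, and I'll accept the new preparation if it matches the old one within our normal scatter.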